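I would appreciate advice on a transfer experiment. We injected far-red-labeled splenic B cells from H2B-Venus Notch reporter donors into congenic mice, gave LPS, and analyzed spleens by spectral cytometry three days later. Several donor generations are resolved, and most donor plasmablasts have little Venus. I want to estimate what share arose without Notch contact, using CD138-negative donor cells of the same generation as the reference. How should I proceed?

Your reference cells lack CD138, whereas your test cells are becoming plasma cells. That transition is associated with low Venus even at equal division number, so your estimate would probably count previously signaled cells as having had no contact.

First, tabulate Venus-low frequency against graded CD138 expression in each resolved generation. Expect an upward trend, but do not convert it into ancestry.

Second, check fresh donors. Something like half their marginal zone cells will be dim yet rich in Hes1, and this subset seems the more poised to differentiate. Divide the two Venus peaks at their valley and measure Hes1 and Dtx1 in each, treating these as supporting evidence because they have other regulators.

Most importantly, transfer those bright and dim fractions into separate recipients. Record their initial background-subtracted signal, F0. Compare generation n with F0/2^n only while that prediction remains detectable. Plasmablasts below it suggest reporter loss, while better plasmablast output from dim donors suggests founder bias. Both may occur.

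This control is a proposal. The division-matched evidence is correlative and comes from cultures of one line, so establish its size in your recipients.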